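When an incidental trait raises a score, groups rich in that trait stand out for the wrong reason.

Disease genes, for example, look distinctive in interaction networks partly because they concentrate in biological functions with unusual connections of their own. Comparing them with genes of matching function usually narrows the difference.

Likewise, a microscope that senses height with a hovering pipette approaches strongly charged surfaces more closely. A weakly charged film on such a surface therefore gains apparent thickness from its charge alone.

**Exercise**

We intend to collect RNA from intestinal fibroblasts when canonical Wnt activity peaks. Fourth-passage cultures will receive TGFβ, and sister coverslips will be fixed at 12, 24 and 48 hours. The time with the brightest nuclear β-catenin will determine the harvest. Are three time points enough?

**Solution**

The schedule rests on a score that also tracks overall protein abundance, the counterpart of gene function or surface charge. You might harvest at peak accumulation and mislabel TGFβ-responsive genes as Wnt targets.

TGFβ can brighten the whole fibroblast for β-catenin without activating Wnt transcription. Published results conflict, so establish that a peak exists before adding times. At each time, include vehicle, add a whole-cell stain, and calculate per-cell nuclear:cytoplasmic ratios after subtracting secondary-only backgrounds. APC knockdown should lift the ratio, whereas TGFβ may lower it slightly. Because sensitivity to brief activation is uncertain, measure AXIN2 throughout, and schedule a Wnt harvest only where the evidence supports activation.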